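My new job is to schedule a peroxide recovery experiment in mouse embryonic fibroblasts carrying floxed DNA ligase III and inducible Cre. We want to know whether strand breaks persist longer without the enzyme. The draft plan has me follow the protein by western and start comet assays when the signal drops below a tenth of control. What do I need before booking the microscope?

These are mouse cells, and the whole schedule rests on a band. In chicken DT40 cells, LIG3 deletion collapses extract ligation by days 2 to 3 while the band persists, and apoptosis starts around day 4. Results differ between labs, and for fibroblasts I should assume neither agreement nor mismatch, nor borrow those dates.

I'll run a pilot with daily high-salt whole-cell extracts, an uninduced control and apoptosis counts. Each extract gets both a blot and a joining assay: 0.5–2 µg protein, 50 ng linear plasmid, ATP and magnesium, one hour at 25°C, then deproteinization and an agarose gel. Day 0 dilutions give me a scale. Depleted extract must stay inactive at 5 µg and recover with 5 ng purified LIG3β. Persistent joining would send me back to excision and assay specificity.

A parallel decline would let me keep the western schedule. If joining falls first, I'll book the comets for the earliest day with restorable activity loss and healthy cells, however strong the band looks.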